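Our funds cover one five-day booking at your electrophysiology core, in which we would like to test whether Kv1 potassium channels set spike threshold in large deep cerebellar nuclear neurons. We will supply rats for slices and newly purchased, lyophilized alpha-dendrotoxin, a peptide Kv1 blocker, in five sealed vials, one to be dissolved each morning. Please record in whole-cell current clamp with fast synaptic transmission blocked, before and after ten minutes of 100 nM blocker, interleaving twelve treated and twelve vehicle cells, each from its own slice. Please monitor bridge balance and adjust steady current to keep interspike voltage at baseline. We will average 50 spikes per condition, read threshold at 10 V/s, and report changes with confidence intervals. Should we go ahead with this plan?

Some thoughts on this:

Threshold here is the somatic voltage at which the upstroke reaches 10 V/s, so I first wonder whether that voltage could shift without any change in the channels. An uncompensated 5 megohms carrying 100 pA produces a 0.5 mV error, and monitoring bridge balance should keep it around that size or smaller. Dialysis and electrode drift should affect the interleaved vehicle cells equally, so they drop out when the changes are compared between groups.

These neurons fire spontaneously, which raises a subtler possibility. Blocking potassium current could depolarize them between spikes, inactivate sodium channels and raise threshold, masking a direct lowering. Holding interspike voltage at baseline removes most of that route, and blocking fast transmission removes most of the effect of increased transmitter release from terminals.

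An unchanged threshold would be informative only if active blocker reached the cell. Alpha-dendrotoxin blocks channels containing Kv1.1, Kv1.2 or Kv1.6 at low nanomolar concentrations. Taking half-block at 10 nM, 100 nM gives about 90 percent block, and losing half the peptide to tubing would still leave over 80 percent. Ten minutes is a reasonable exposure for cells shallow enough to patch. New, sealed material dissolved each morning gives me no reason to suspect degradation, and using one cell per slice prevents earlier exposure from contaminating a baseline.

As for precision, averaging 50 spikes reduces independent noise about sevenfold, leaving variation between cells as the main limit. If the changes had a standard deviation of 1.5 mV, twelve cells per group would give a standard error near 0.6 mV and a 95 percent interval of about plus or minus 1.3 mV. That would resolve a shift of a few millivolts or usefully bound its absence. Five successful recordings a day is busy but feasible, and losing a few would widen the interval only modestly.

Yes, go ahead with the booking as planned. I am reasonably confident that it will give an interpretable answer whether or not threshold moves.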